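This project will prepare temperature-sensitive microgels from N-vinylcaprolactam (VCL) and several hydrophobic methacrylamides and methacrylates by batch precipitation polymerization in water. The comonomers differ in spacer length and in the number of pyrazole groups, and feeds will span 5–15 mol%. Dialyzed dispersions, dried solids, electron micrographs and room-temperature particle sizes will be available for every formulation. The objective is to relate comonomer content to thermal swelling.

Measured composition will be the explanatory variable. Feed cannot substitute for it, because a rapidly consumed comonomer with hydrophobic groups close to the backbone may exclude VCL instead of becoming coated with it. At the highest feed, short-spacer products may consist almost entirely of comonomer and lack any transition. They can still be spherical and narrowly distributed, so neither property will count as proof of copolymerization.

First, we will analyze a weighed portion of each purified solid by proton NMR in deuterated chloroform, using benzyl benzoate as internal standard. We will integrate a pyrazole signal above 6 ppm that is resolved from the standard.

Second, we will obtain comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard), where I denotes the integral and H the number of protons. VCL moles will follow from v = (m − nM)/139.2, for sample mass m in grams and comonomer molar mass M, with crosslinker neglected. We will report n/(n + v) beside each feed.

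Third, we will screen hydrodynamic size at 20 and 50 °C. Products with unchanged size and no poly(VCL) signals will be classified as having excluded VCL. Those whose size and polydispersity rise will be flagged for aggregation, with collapse left undecided.

Fourth, products containing VCL will proceed to full ramps. Assigning a collapse will require supporting turbidity data and loss of poly(VCL) signal intensity in heavy water. Cooling runs will test reversibility.

Fifth, enriched formulations will be redesigned, preferably with long-spacer methacrylates, which are expected to track feed across this range. Where a short spacer must stay, we will lower its feed or add it about three minutes after starting the VCL and crosslinker reaction. We anticipate residual enrichment and will refine the timing by NMR. Every change of addition mode will prompt new imaging.

Prior evidence covers few monomers. We will not treat 15 mol% as a universal threshold, or attribute differences to spacer length alone where the polymerizable group also differs.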